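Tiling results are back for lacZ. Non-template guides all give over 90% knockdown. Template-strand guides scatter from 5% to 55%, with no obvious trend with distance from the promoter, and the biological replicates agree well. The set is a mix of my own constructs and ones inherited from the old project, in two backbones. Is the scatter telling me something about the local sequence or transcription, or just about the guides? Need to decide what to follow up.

I'd suspect the guides and constructs before the locus. Weak, variable template-strand knockdown is normal: polymerase meets the PAM-distal end of the complex and often gets through, so small differences in R-loop stability show up. Your non-template guides are met from the PAM side and are near the ceiling, which would hide those differences.

Check these in order:

- Replot by backbone and origin, then compare the sequences from transcription start to spacer. An unpaired 5' leader or cloning scar can weaken the block in this orientation, probably by helping the guide peel off the DNA, so count it as a suspect even if it forms no hairpin. Whether this holds in cells is uncertain. Promoter, scaffold and copy number could differ too.
- Within each backbone, fold the full transcripts and look for hairpins, low GC content or mismatches at the PAM-distal end. Resequence the inherited constructs.
- Consider local transcription effects only if scatter survives those checks.

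The deciding experiment is to put two strong and two weak template-strand spacers into both backbones and assay them together in one host. If knockdown follows the backbone and the weaker one has a leader, delete just that leader. If knockdown improves, standardise on a leaderless design. If it follows the spacer, move those targets to a common position in a reporter. Differences that persist belong to the guide and its target, while those that vanish suggest context worth pursuing.

If you only need good knockdown, use the non-template guides and move on.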